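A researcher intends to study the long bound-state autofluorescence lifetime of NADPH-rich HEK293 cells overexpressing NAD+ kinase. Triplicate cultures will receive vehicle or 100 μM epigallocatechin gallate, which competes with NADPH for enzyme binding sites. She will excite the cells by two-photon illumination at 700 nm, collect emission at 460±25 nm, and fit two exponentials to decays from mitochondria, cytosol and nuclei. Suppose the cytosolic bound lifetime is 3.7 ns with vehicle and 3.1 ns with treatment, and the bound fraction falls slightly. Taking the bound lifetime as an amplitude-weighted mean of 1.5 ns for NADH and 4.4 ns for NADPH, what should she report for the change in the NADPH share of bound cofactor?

Under the stated model, the NADPH share is (τ − 1.5)/2.9, giving 2.2/2.9 with vehicle and 1.6/2.9 with treatment.

The signal begins with cofactor on enzymes, where epigallocatechin gallate might displace NADH as well as NADPH. However, losing NADH alone would lengthen the bound lifetime, and losing both proportionally would leave it unchanged. The observed shortening requires a shift towards NADH, and any NADH displacement is already included in that net share.

Released cofactor can remain free and join the short component, bind elsewhere, or be oxidised and vanish from the signal. This limits the mechanistic reading. With bound NADH fixed, the bound pool would have to shrink by about 46%, so the slight fall in bound fraction suggests some replacement by NADH or loss of free cofactor too. Neither invalidates the share calculation.

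At emission, the drug could quench the cofactor or add light of its own. Mimicking the result would require about 16% shortening of both lifetimes, whereas collisional quenching at 100 μM is roughly below 1%. The compound absorbs mainly near 275 nm and should contribute little with these excitation and detection settings. The fit then separates out free cofactor, leaving the bound mixture to set the long lifetime.

She should report that the estimated NADPH share of cytosolic bound cofactor falls from 76% to 55%, about 21 percentage points, equivalent to a bound NADPH/NADH ratio falling from 3.1 to 1.2. This is consistent with preferential competition at NADPH sites, although it does not measure the absolute amount displaced.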